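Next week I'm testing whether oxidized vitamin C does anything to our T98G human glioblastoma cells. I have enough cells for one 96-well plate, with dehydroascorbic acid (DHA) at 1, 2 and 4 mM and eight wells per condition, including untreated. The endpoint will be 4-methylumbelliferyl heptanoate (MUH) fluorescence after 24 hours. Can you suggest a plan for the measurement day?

Get two readouts from your one plate. MUH can look untouched in glioblastoma cells after a day at 4 mM DHA while sulforhodamine B (SRB), a protein stain, shows a reduction of up to roughly half.

As soon as you have the fluorescence, rinse twice with cold PBS, fix in 10% trichloroacetic acid for half an hour at 4 °C, and stain with SRB. Set untreated wells to 100% for each assay and present both. Never call DHA inactive from MUH alone. If only SRB drops beyond well-to-well scatter, go with SRB.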